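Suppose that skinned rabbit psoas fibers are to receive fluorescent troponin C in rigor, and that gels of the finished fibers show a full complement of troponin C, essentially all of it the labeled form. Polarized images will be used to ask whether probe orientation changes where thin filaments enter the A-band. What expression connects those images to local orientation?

Each probe contributes to the image, so model blur as density-weighted averaging: observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Here P2 is intensity-normalized orientation, ρ is label density, and PSF ⊗ means convolution with your measured blur.

Partial rigor exchange makes ρ uneven, favoring the I-band for troponin C and the thick filament's center for regulatory light chain. Labs' results vary, so routinely compare intensity with a blurred uniform model.

Here, essentially complete replacement leaves no zone underlabeled. Hold ρ constant along the thin filaments and fit P2 as usual.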